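Why might a test miss something that is there?

Enzymes that detect a sugar polymer secreted by diatoms can give no signal in concentrated culture medium, yet work once the polymer is purified. Other polymers concentrated with it possibly block them, though the evidence is thin.

In sequencing, an enzyme mix that opens hairpin-shaped DNA adapters works well in fresh buffer but poorly in a finished joining reaction. Some unidentified leftover probably inhibits it. In both cases, performance on clean material misleads.

**Exercise**

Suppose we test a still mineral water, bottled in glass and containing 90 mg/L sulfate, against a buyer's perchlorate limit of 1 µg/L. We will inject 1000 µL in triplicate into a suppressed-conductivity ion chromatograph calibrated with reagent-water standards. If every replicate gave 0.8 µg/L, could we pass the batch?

**Solution**

Here too the target arrives with companions absent from the standards, and such companions can depress a signal. Sulfate corresponds to the unwanted polymers or leftovers, although it acts by distorting a peak. We should suspect a low reading and a false pass.

Even tap-water anions can make perchlorate near 1 µg/L read 30–50% low, especially with larger injections and lower concentrations. Laboratories report mixed results, so check by spiking similar perchlorate-free water at 1 µg/L. Divide its response by that of an equal clean standard. If recovery were 60%, our reading would imply about 1.3 µg/L, a probable exceedance to confirm by mass spectrometry.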